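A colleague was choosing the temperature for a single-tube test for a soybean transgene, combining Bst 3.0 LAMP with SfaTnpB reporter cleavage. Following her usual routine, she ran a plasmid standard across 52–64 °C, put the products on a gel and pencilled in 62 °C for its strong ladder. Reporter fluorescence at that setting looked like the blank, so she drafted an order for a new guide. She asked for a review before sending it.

The order should wait, because the guide has hardly been tried under suitable conditions. Her gel identified where the polymerase thrives. Detection needs far less DNA than a visible ladder, as every activated SfaTnpB goes on cutting reporters. The best setting can therefore fall below the normal LAMP window, and below the 55 °C that this nuclease tolerates by itself.

She should move the gradient to 42–54 °C, at two-degree intervals, and compare reporter signal from roughly 1,000 copies with a blank at each temperature. Next she should measure cleavage on equal portions of heat-inactivated amplicon with primers, polymerase, both or neither. If there is inhibition, cutting primers by two-thirds and the remaining LAMP reagents by about 30% is a sensible start.

A dilution series in the revised mix then decides: the winner consistently detects the fewest copies in 40 minutes with negative blanks. Around 46–48 °C is likely, though few primer sets support that expectation. Transgenic and conventional soybean extracts, checked by qPCR, should confirm her choice.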